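Chemical extraction is supposed to tell a geochemist how much new material weathering has made, once the yield from fresh rock is deducted. I learned today that the answer can come out below zero. Crushing probably gives the fresh rock easily dissolved surfaces, which the weathered sample has since lost.

My other reading was on experimentally induced detachment. A nature video looks like a harmless way to occupy the control group, yet people watching alone in low light drift toward detachment too, hiding part of the induction's effect. Neither baseline is the blank it was taken for.

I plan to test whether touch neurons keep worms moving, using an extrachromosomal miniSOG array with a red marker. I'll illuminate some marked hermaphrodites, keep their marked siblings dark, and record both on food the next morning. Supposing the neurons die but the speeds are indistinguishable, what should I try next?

I'd be tempted to illuminate for longer, but that overlooks what my baseline animals carry. The array could be doing to them what crushing or the video does, bringing them toward the treated result beforehand. I would then write off useful neurons. The analogy offers no mechanism, and none is known, but touch-neuron miniSOG can impair crawling in the dark. Since labs get mixed results, I need to see for myself.

I'll pick unmarked, array-free siblings and compare them with dark carriers, as undisturbed hermaphrodites on food. I'll also run illuminated noncarriers and a mec-4 mutant. A touch test won't substitute, because responsive worms can still crawl badly. If the dark carriers are slow, I'll treat my null as unresolved and make lower-expression lines.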